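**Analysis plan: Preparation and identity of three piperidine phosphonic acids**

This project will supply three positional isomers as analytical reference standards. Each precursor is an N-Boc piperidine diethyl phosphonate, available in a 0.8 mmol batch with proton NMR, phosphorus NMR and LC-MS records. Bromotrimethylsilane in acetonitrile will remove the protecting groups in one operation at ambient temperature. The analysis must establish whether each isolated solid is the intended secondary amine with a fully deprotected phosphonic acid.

We will treat N-ethylation as a risk because liberated ethyl bromide can attack the amine even in unheated, base-free mixtures. To capture it, each reaction will contain 3-mercaptopropyl silica (four equivalents of thiol) and triethylamine (four equivalents) from the outset. These amounts are unvalidated, so small portions will be run first. After filtration, hydrolysis and desalting, any component 28 mass units above target will be assigned by its methylene signals, near 3.2 ppm for N-ethyl and 3.9 ppm for monoester. Confirmed alkylation will trigger a repeat with more thiol and less time.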